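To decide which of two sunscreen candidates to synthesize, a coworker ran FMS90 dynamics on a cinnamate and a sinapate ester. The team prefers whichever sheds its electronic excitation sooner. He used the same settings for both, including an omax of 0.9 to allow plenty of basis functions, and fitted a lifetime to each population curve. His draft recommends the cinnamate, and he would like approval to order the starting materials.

The order should wait until both lifetimes have been recomputed with omax at about 0.5. His setting does tolerate more overlap between a back-propagated child and the existing basis. However, FMS90 also takes omax as the least overlap a child must have with its parent when spawned. Demanding 0.9 can throw away functions that would have carried population to the ground state, making a compound look longer-lived than it should.

Using the same input for both esters does not protect the ranking. Their surfaces differ, so one may lose more spawns than the other, and clean energy and norm records would not expose this.

He should reuse each ester's initial conditions at 0.4, 0.5 and 0.6, refit the lifetimes, and see whether the same candidate wins throughout. That check matters because the range has only limited empirical support. If the curves move, he should count accepted spawns and find which test refused the rest. Going down to 0.1 is no remedy, since the redundancy test then blocks useful children. The 0.9 lifetimes belong in neither the recommendation nor its error bars.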